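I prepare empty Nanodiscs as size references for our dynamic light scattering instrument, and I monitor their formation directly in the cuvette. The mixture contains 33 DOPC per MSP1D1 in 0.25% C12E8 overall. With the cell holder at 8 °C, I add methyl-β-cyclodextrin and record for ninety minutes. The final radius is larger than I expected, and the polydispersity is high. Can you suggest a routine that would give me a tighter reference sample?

Set the holder to 30 °C for assembly, and cool it only afterwards. Being above DOPC's melting transition does not guarantee uniform discs when cyclodextrin takes the detergent away. Lipid exchange probably falls behind at 8 °C, and recording for longer is unlikely to remedy that.

Let a fresh, glycerol-free mixture warm for 5 minutes. Your C12E8 concentration is 0.25 × 18.6 = 4.65 mM, so add 4.65 µmol of cyclodextrin per millilitre as a single dose and mix straight away. Avoid extra, which can pull out lipid. Allow 10 minutes for a small cuvette or 15 for a millilitre. Next, spin for 20 minutes at 100,000 × g and 4 °C, and isolate the discs by cold size exclusion in detergent-free buffer.

Light scattering overweights large particles, so also confirm a tall, narrow peak by absorbance at 280 nm. Measure old and new preparations at the same temperature after the same cleanup. If you change the detergent, lipid or scaffold, run a temperature and time series before adopting these settings.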